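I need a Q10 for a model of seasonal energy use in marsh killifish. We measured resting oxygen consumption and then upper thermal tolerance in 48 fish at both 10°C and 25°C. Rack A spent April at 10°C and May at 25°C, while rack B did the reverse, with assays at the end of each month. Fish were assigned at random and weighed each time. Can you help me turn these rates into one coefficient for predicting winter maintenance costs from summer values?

Rack B's cold readings came only a month after warm acclimation and a heat trial. That history can keep killifish metabolism depressed in the cold, with no evident counterpart when fish go from cold to warm. Pooling the racks would retain half the depression, inflate Q10, and underestimate winter costs.

Fit `log(rate) ~ temperature * order + log(mass) + sex + (1 | fish)` and obtain B minus A, with confidence intervals, at each temperature. Do not add month, because it is interchangeable with the interaction.

If B is lower only at 10°C, use April's data alone. Adjust the rates to a common mass and calculate:

Q10 = (rack B rate at 25°C / rack A rate at 10°C)^(10/15).

Carry its wider uncertainty into your energy model. Pooling is reasonable if both intervals exclude differences large enough to matter.

Evidence for this persistence is limited, and month or rack effects could contribute, so show how predictions change with each estimate. Next time, allow six to eight weeks after cooling and check for a plateau in spare fish with the same history.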